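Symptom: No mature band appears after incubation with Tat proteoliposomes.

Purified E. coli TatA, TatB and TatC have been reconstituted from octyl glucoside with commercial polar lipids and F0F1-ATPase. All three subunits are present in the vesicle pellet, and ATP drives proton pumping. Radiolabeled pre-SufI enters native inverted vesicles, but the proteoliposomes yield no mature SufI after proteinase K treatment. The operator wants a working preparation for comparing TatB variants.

Likely cause: The vesicles lack MPIase, an inner-membrane glycolipid thought to recruit precursors ahead of TatC. TatABC, phospholipids and F0F1 are insufficient, and neither commercial lipids nor extracts of active membranes reliably supply enough. Octyl glucoside need not be replaced.

Remedy: Obtain purified E. coli MPIase and fuse it in.

1. Sonicate 13 mg of polar lipids at 20 mg/mL in 50 mM HEPES-KOH, pH 7.5, containing 1 mM dithiothreitol. Dissolve in 5% octyl glucoside on ice for 15 minutes.
2. Add 200 mg of Bio-Beads SM-2 and stir at 4°C for 30 minutes.
3. Introduce 1 µM F0F1, 100 µg each of TatB and TatC, and 100–1,000 µg of TatA. Mix at 4°C for at least three hours, discard the beads, and spin for one hour at 170,000 × g.
4. Make separate liposomes carrying MPIase and dioleoylglycerol, each at 25% of phospholipid. Dioleoylglycerol steadies the proton motive force and prevents spontaneous insertion, but will not restore transport alone.
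5. Combine resuspended proteoliposomes with these donors at 4:1 by phospholipid, bringing each additive to about 5%. Freeze, thaw and sonicate three times, and extrude through 0.4 µm pores.
6. Supply precursor, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system, and hold at 37°C for 45 minutes.
7. Treat with 0.5 mg/mL proteinase K at 25°C for 20 minutes, precipitate with trichloroacetic acid, and run a gel.
8. Calculate protected substrate over input, adjusted for loading. Include the precursor-sized band, because successful transport may produce no mature protein.

Verification: Expect low activity, near that of inverted vesicles. Protection should disappear without TatABC or F0F1, with a protonophore, with detergent during digestion, and with a twin-lysine precursor. This remedy rests on one laboratory's work and the dose is not optimized, so compare against dioleoylglycerol-only donors and try several MPIase levels.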